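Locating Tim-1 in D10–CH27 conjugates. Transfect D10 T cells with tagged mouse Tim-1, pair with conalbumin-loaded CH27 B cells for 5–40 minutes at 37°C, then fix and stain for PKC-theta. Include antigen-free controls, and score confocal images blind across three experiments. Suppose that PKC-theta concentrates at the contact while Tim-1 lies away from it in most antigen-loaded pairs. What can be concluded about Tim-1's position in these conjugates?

PKC-theta concentrating at the contact tells me that these pairs have formed organised synapses, and the antigen-free controls will show whether that depends on antigen. Tim-1's absence from the contact therefore isn't simply a sign of failed conjugation. Sampling from 5 to 40 minutes also covers the main period of synapse maturation.

I do wonder whether CH27 cells display a Tim-1 ligand. If they don't, a partner bearing Tim-4 or exposed phosphatidylserine might draw Tim-1 into the contact. That could matter for extending the result to other antigen-presenting cells, but it cannot make the position observed in these pairs wrong. Ligand absence would be one possible explanation for that position. Nor would it alone explain a concentration away from the contact, since an unengaged, freely diffusing protein should be spread fairly evenly.

I also have to consider the tag and overexpression. To reverse the reading, they would need to redirect most of the protein, for example by disrupting an interaction of its cytoplasmic tail. Nothing here suggests that, and excess protein would more typically blur a polarised pattern. Similar localisation in dim and bright cells would be reassuring, though the measurement remains one of tagged Tim-1.

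I would conclude that tagged Tim-1 lies predominantly outside the PKC-theta-marked synapse in antigen-loaded D10–CH27 conjugates over the times examined. If it is evenly distributed in antigen-free pairs, I can add that antigen recognition drives the redistribution. That conclusion stands without knowing CH27's ligand status, while the mechanism and behaviour with other partners remain open.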